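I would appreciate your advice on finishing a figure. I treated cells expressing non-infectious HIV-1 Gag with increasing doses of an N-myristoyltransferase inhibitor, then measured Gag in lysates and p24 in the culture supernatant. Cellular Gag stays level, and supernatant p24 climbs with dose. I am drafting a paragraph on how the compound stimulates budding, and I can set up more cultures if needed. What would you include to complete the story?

Supernatant p24 is the sum of Gag released in particles and Gag released as soluble protein. When myristoylation is inhibited, assembly fails, yet Gag apparently keeps leaving the cell by an unknown route. The soluble share can grow enough to lift the total severalfold while particles become undetectable. Your curve could therefore reflect a budding block, so hold that paragraph until you have measured particles.

Repeat the experiment at a dose that lowers clickable myristate incorporation without lowering viability. Even a doubling can be toxic, and dying cells spill Gag. Clear the supernatant at 3,000 g for 10 minutes and save an aliquot for ELISA. Then do the decisive step: pellet the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C, and blot equal proportions for Gag.

Plot total supernatant p24, pelleted Gag and cellular Gag, each divided by matched vehicle. If the pellet signal falls while the total rises, report reduced particle release. Evidence for the soluble pool is indirect, so confirm it by assaying the layer above the cushion.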